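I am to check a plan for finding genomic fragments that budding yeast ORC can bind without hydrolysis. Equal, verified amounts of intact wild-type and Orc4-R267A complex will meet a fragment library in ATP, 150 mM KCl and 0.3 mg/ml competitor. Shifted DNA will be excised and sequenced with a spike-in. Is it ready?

Most people would worry about unequal protein, but the amounts are verified. What bothers me is relying on one substitution to do exactly one thing, when functions so often share parts. Bases mutated in a bacterial small RNA to break one contact with a messenger can break a second as well, spoiling the test.

If my mutant also grips DNA poorly, fragments will drop out and I'll wrongly label them hydrolysis-dependent. And poor grip is known: despite normal footprints in mild buffer, R267A lacks wild type's roughly sevenfold ATP stimulation in gel shifts under these conditions.

So the plan needs changing. I'll replace the mutant sample with wild-type ORC plus ATPγS, which binds comparably to ORC with ATP. I'll confirm that on a known origin and keep incubations short, since ATPγS does slowly turn over.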